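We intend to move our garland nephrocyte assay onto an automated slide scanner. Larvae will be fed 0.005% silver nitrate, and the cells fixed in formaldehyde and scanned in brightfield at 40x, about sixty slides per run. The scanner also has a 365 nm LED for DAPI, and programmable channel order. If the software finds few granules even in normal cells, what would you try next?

Your software can only detect contrast, and you are asking a light-responsive material to supply it without having set its light exposure. Such material may sit below the threshold simply because it has not yet changed colour.

Silver inclusions can be faintly yellow until UV browns them permanently, probably by reducing them to metal. Your normal cells could therefore be scored as poor at uptake. About 10 seconds of a mercury lamp through a DAPI filter produces the change. I suspect your LED will too, but the timing may not transfer.

Before lowering the threshold, scan a spare control after cumulative LED exposures of 0, 5, 10, 20 and 40 seconds, continuing if it is still darkening. Cells from silver-free larvae should stay free of brown granules. If it works, program the shortest exposure that gives full darkening ahead of brightfield for every cluster, focusing in transmitted light and avoiding overlapping exposures. If not, give all slides the equal dose on a mercury-lamp microscope before scanning.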